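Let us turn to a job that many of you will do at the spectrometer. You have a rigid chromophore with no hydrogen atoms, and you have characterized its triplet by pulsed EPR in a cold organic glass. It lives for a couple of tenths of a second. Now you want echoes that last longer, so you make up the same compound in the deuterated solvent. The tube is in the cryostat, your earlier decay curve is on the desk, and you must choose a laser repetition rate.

Most people would keep the old rate, since the molecule has not changed. But the inverse lifetime is the sum of the molecule's own decay rate and a contribution from the glass. When that sum is only five per second, a solvent contribution of one per second matters. Deuteration can reduce that contribution, possibly because C–D vibrations accept electronic energy less readily than C–H vibrations. Your triplet may live a third longer, and at the old rate you would be flashing a sample that has not recovered.

So first ask whether your decay is slow enough to care. Taking away one per second changes a 10 ms lifetime by only about one percent. If fast intrinsic decay or thermal return to the excited singlet dominates, expect little change.

Second, for a slow triplet like ours, multiply the old lifetime by 1.3 to 1.4.

Third, decide what fraction r may survive until the next flash, and keep the rate below 1/[τ ln(1/r)]. For one percent, that means waiting 4.6 lifetimes.

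Fourth, and this matters most, measure again in the new glass. Fire slowly, and follow the echo against delay after the flash for at least five expected lifetimes. Fit the early loss of spin polarization separately from the slow decay of the thermalized, absorptive signal. That slow decay gives the lifetime, provided spin–lattice relaxation is much faster.

Fifth, reset the rate using your measured value, and then halve it. Neither the signal per shot nor the fitted lifetime should move.

Please treat the one-third as a planning figure, because the evidence is narrow and the mechanism unproven. Oxygen and glass quality could also contribute. To test your own system, prepare both samples identically and calculate Δk = 1/τ_H − 1/τ_D. Always report the matrix and its isotopic composition, and match both when comparing with phosphorescence.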